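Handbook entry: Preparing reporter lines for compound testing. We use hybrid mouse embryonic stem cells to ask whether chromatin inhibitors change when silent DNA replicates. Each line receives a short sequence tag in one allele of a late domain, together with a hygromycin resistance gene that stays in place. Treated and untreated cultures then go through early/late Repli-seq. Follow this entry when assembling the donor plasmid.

The resistance gene will still be transcribed during the measurement, so its promoter matters.

1. Drive it with human PGK, confirmed by sequencing. Mouse PGK and CAG can make a late domain replicate earlier, whereas human PGK rarely does.
2. Keep the transcript around 2 kb, terminated and pointing away from long genes, because even human PGK can advance timing through a long transcript.
3. Before adding compounds, check that the timing difference between alleles matches that in parental cells, within replicate variation. Evidence directly comparing these promoters is limited to one locus.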